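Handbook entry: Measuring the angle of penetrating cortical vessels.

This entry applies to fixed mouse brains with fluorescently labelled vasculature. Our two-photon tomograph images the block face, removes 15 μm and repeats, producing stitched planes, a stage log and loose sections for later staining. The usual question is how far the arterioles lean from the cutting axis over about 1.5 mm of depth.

Embed fluorescent spheres around every brain, and use their centres to correct each plane's position before measuring vessels. Adjacent planes may agree within 20 μm while the ends of the stack lie a few hundred microns apart. A 200 μm drift over this depth imitates a lean of nearly 8°.

1. Add 90 μm fluorescent agarose beads to the embedding medium, so that each spans several cuts. Choose a label visible in every modality. Aim for a few hundred per plane and at least 20 for affine registration, since sparse beads give poor accuracy.
2. Segment the beads in each stitched plane, for instance by U-Net and watershed. Fit radially symmetric profiles for centre, radius and centre uncertainty σ. Drop bad fits and implausible sizes, which would corrupt the offsets.
3. Link nearest neighbours in successive planes, retaining beads present in two or more physical sections. A sphere's slices share one lateral centre, so any shift reveals misalignment. Tissue registration confuses drift with real slope, and the stage log misses movement of the block.
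4. For each bead shared by planes i and j, write r = (x_i − x_j) − (d_i − d_j). Minimise Σr²/(σ_i² + σ_j²) over all offsets d simultaneously, anchoring one at zero. Do likewise for y. The weighting favours well-located beads.
5. Subtract the offsets to remove the shear. A vessel's y–z tilt is arctan[(Δy − Δd_y)/Δz], with differences taken between its ends.
6. Identify loose sections by bead pattern, because they can get shuffled or flipped. Align them roughly, then fit affine transforms from their bead centres to the corrected volume.
7. Plot offsets and uncertainties against depth, and verify that held-out beads have no systematic lean. Compare any trend with the blade direction, since drift often favours one axis.

Blade pushing is an unproven cause, and the quoted magnitude rests on one instrument, so measure it here.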